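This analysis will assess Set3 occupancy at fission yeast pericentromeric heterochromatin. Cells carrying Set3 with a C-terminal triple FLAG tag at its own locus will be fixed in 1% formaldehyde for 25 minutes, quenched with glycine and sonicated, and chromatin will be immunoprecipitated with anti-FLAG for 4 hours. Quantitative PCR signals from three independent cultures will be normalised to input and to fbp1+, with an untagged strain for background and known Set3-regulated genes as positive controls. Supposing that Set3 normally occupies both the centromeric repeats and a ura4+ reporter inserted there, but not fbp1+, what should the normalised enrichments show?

Let's write down what we calculate: IP over input at the target, divided by IP over input at fbp1+. Overall recovery cancels between loci. The centromeric repeats have many copies while fbp1+ has one, but those copies appear in both IP and input, so we get an average per copy. For the reporter, we just need primers that don't also amplify any ura4 sequence remaining at the native locus.

What might not cancel? Heterochromatin can shear and solubilise differently from fbp1+, particularly after 25 minutes of fixation. Taking input from the same cleared, sonicated chromatin corrects for its representation, and the untagged strain reveals locus-specific sticking to the beads. Residual differences in fragment length or epitope access could shift the fold enrichment, but are unlikely to erase real occupancy.

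Our tagged strain also differs in carrying an altered Set3. To mislead us, the tag would have to disrupt recruitment itself, or weaken silencing enough to change the chromatin. Triple FLAG is small, expression remains under the native promoter, and nothing here suggests such a defect. The positive-control genes check general targeting, and retained ura4+ silencing on 5-FOA would offer easy reassurance at the centromere.

So we expect Set3-FLAG to give enrichments above one at both the repeats and the inserted ura4+, as at directly bound positive-control genes. The fbp1+ value is one by definition, and the untagged strain should sit near one throughout. The repeats and reporter needn't match in magnitude, but both should exceed their untagged backgrounds.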